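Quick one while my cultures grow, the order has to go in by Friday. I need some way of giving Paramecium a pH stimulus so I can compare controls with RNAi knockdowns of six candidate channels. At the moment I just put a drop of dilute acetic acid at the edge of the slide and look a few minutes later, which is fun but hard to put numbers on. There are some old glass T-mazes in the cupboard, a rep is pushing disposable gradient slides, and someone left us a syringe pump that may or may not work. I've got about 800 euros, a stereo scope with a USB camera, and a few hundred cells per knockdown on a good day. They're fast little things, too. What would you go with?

I'd use the T-mazes. They're a standard Paramecium assay, work with small numbers of cells and give you a number without tracking fast swimmers. Spend a little on buffers, glass spot plates and pH calibration standards, and keep the rest. Before Friday, check the stopcocks for leaks and try a run with control cells.

Wash the cells and rest them for about 30 minutes in roughly 1 mM CaCl2, 1 mM KCl and 1 mM each of MES and HEPES at pH 7. Put that solution in one arm and the same adjusted with HCl in the other, trying pH 6 and 5.5 first. Match the salts, and avoid acetic acid because acetate is itself an attractant. Load 50 to 100 cells, open the stopcock for a fixed time, typically 30 minutes, then close it, empty the arms and count.

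Divide the number in the test arm by the total in both arms: 0.5 means indifference, and lower means avoidance. Choose a pH that gives a clear but incomplete response in controls, and confirm the arms still differ in pH afterwards. Swap sides between runs, include a maze with identical arms, and repeat on at least three independent RNAi feedings alongside control RNAi cells. Also film each knockdown in plain buffer, since slow swimming can look like poor sensing.

If the mazes leak or cells are scarce, transfer single cells into test solution in a spot plate and score avoiding reactions or time spent swimming backwards. Twenty to thirty cells per group, scored blind, is a good start, and it's a useful follow-up for any hits.

I'd skip the gradient slides unless the rep offers a free trial, as many are designed for slow, crawling cells. The pump is only worth reviving if you later need tracks in a steady gradient.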